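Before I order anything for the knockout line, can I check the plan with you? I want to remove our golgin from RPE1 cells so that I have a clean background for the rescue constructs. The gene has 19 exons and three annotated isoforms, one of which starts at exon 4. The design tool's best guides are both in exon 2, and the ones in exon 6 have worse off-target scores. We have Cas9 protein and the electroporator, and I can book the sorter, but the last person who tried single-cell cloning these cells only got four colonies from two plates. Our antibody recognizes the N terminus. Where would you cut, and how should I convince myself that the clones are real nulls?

I'd cut in exon 6, provided all three isoforms share it. Cutting exon 2 would spare the isoform starting at exon 4, which your N-terminal antibody may miss, so you could mistake those clones for nulls. Worse off-target scores are usually manageable with Cas9 protein, especially a high-fidelity version. Check that exon 6's length isn't a multiple of three, since skipping it would then preserve the frame. If it is, or the guides have close matches in coding sequence, use the next suitable shared exon.

Test two or three guides separately, and sequence the pools after about three days. Clone from the best two, ideally above 70% editing. Sort into five or more plates with a 100 µm nozzle, using 50% filtered conditioned medium with 20% serum, and allow two to three weeks. If survival stays poor, plate sparsely in dishes and use cloning rings.

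Require frameshifts on both alleles by amplicon sequencing, remembering that a single apparent allele can conceal a large deletion. Then confirm loss by blot and immunofluorescence with a C-terminal antibody, or by mass spectrometry, and check for exon skipping by RT-PCR.

Keep two or three clones from different guides and sequence their top predicted off-target sites. Rescue will be your best specificity control, and freezing the edited pool gives you a backup.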